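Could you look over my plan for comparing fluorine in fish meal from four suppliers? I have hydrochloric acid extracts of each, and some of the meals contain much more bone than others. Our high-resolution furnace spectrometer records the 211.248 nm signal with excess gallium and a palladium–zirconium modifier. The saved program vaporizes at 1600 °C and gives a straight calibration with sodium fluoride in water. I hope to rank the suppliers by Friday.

Lower the vaporization setting to about 1300 °C, just past where a temperature scan shows the GaF signal peaking. Bone supplies calcium and phosphate, and surplus heat makes both troublesome. Calcium that does no harm at 1300 °C can depress results by roughly 20% at 1600 °C, probably through CaF formation, while phosphate's overlapping spectrum grows and pushes readings upward. Your ranking could therefore partly reflect bone content, however straight the calibration. These sizes are not well established across instruments, so test fluoride recovery with calcium and phosphate separately. Dilute further if phosphate structure remains.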